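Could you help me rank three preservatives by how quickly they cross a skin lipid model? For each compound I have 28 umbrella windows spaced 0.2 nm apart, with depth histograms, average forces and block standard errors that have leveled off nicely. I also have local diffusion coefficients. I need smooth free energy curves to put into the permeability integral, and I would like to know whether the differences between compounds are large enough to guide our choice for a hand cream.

Treat the noise as unknown when you fit each curve. Use a Gaussian process, and infer one noise level σf for histogram free energies and another, σd, for mean forces, together with the kernel.

Even converged block errors cover only sampling. Your residuals will also contain kernel mismatch and numerical error, and if the noise cannot absorb these, the length scale can collapse and distort the barriers. Near skin temperature, a barrier error of about 6 kJ/mol changes permeability roughly tenfold, which could reverse your ranking.

For each compound, proceed as follows.

1. Form the joint value and derivative covariance K from k = w² exp[−(z−z′)²/(2ℓ²)]. Use C = K + blockdiag(σf²I, σd²I), with tiny jitter.
2. Give ln ℓ, ln w, ln σf and ln σd broad normal priors suited to your spacing, energies and forces. Leave room for noise far above your block errors.
3. Integrate out window offsets through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H assigns histogram values to windows and has zero rows for forces.
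4. Score your observations y by ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors.
5. Run four dispersed No-U-Turn chains with 500 warmup steps and 1,000 draws. Continue until R̂ is below 1.01 and effective sample sizes exceed 200.
6. Average the predicted curves, adding the covariance of the conditional means to the mean conditional covariance.
7. For each parameter draw, sample a curve F, zero it in water, and calculate permeability as 1/∫exp[F(z)/RT]/D(z) dz, using your diffusion coefficients D.

Investigate multiple modes or any ℓ far below 0.2 nm, although noise above the block errors is normal. Check well-sampled regions against weighted histogram analysis, and verify that dropping windows or shortening runs increases uncertainty. Treat close rankings as unresolved, because these intervals tend to be too narrow, and sparse windows let a zero prior mean pull barriers down.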